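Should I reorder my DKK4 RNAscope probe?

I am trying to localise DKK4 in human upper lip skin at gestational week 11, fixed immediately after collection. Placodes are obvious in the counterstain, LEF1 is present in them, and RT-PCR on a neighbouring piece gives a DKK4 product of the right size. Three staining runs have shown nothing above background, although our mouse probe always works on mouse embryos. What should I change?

Your slides may well be correct. Unlike mouse placodes, uncultured human fetal placodes generally show no DKK4 staining despite active WNT signalling. PCR can make a band from transcripts too rare to see.

Before reordering, confirm the placodes with SHH or EDAR. Then test your existing probe on human fetal explants given 250 ng/mL WNT3A and 500 ng/mL RSPO2 for about 20 hours. They should clearly outshine the weak signal in vehicle cultures. If so, report native DKK4 as below detection, since the limited evidence cannot exclude traces. Otherwise, troubleshoot the probe and stimulation.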